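A fly geneticist would naturally expect a permanently active receptor to add signal. Yet overexpressing one in the developing wing can push signaling below normal, probably because it takes a partner protein that a native receptor needs. Where two components depend on one limited resource, boosting either can starve the other.

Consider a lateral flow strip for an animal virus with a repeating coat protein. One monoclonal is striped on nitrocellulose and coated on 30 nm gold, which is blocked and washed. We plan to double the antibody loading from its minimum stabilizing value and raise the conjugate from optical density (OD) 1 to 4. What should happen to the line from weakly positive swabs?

The gold-bound antibody corresponds to the added receptor, the test line to the native one, and the viral epitopes to their shared partner. Conjugate binds throughout migration, while the line gets only a moment. With eight times the detector, virus may arrive too thoroughly covered to be caught, so the line could fade and weak positives be missed. This masking is inferred, and laboratories disagree: some strips peak near OD 0.5, while others improve until background stops them at OD 4–6.

Either increase can therefore weaken a same-antibody test, despite washing and repeated epitopes, and the direction must be measured. Prepare conjugates at 0.5, 1, 1.5 and 2 times the minimum loading. Run each at OD 0.5, 1, 2, 4, 6 and 8 in a fixed volume, with duplicate weak positives and blanks. Choose the strongest stable combination whose blanks stay clean.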